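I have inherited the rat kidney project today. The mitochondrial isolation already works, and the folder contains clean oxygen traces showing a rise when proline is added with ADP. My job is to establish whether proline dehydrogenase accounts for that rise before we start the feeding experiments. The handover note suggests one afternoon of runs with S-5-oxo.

What would an unchanged trace tell me? Very little. In mice, 10 mM S-5-oxo slows proline respiration in liver mitochondria yet essentially spares kidney, although tetrahydro-2-furoic acid (THFA) inhibits both. Resistance cannot exclude the enzyme.

That evidence is narrow, and rats need their own validation. I'll start with THFA at 2, 5 and 10 mM, holding proline at 5 mM and ADP at 2 mM without other substrates. I'll test S-5-oxo separately, with mouse liver as its positive control. If THFA suppresses respiration and also enzyme activity in permeabilized rat mitochondria, I'll credit proline dehydrogenase.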